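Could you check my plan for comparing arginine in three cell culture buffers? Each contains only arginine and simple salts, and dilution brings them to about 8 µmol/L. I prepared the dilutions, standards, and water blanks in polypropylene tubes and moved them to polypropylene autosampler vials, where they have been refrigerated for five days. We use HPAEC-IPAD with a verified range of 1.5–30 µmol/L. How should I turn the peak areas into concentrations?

The usual approach is to read areas against a calibration curve, and its flaw is that anything eluting with barely retained arginine gets counted too. That matters with unwashed glass, which adds a peak that grows during storage. Your solutions have been held only in polypropylene, so that source is absent.

Go ahead as usual. Run the standards and blanks alongside the samples, fit a quadratic curve, read off each concentration, and multiply by the dilution factor. A slight, stable negative signal in the blanks is normal for polypropylene.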